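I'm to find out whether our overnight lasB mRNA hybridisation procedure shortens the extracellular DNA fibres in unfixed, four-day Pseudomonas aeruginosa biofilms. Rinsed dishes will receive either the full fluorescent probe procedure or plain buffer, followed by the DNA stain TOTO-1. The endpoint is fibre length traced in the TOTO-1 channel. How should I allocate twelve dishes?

A probe is being sent after a target bound up in a larger structure, and covered targets read low. Here DNA shields the matrix RNA, so the lasB channel will probably be nearly blank on fibres. To locate that RNA, I'd have to reserve dishes for partial DNase I digestion.

However, shielding can only spoil a conclusion that rests on probe signal. My lengths come from the DNA stain, which shows native fibres whether or not their RNA is labelled. Digestion would just cut what I'm measuring.

All twelve dishes can therefore go to replication: six independent cultures, each split between procedure and buffer. I'll trace them blind and compare within pairs.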